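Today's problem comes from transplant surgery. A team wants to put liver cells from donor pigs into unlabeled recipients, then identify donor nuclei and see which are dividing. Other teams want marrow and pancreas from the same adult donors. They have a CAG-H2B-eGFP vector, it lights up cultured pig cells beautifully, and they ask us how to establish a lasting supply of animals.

Your most important decision is how much tagged histone those donors will make. With CAG, you can get thriving cells and normal piglets, followed at three to five months by tremor, ataxia and degenerating axons. We suspect overexpression. So we borrow the beta-actin gene's own promoter and accept about half the brightness, which still shows chromosomes clearly and can give healthy breeding adults.

First, direct Cas9 to the 3′ untranslated region of ACTB. Spare the coding sequence, the stop codon and the native polyadenylation signal.

Second, build a circular donor. Between homology arms of about 1 kb each, put the encephalomyocarditis virus internal ribosome entry site and then porcine H2B fused to eGFP. Leave out any promoter, additional polyadenylation signal, drug marker or intact guide target. You get two separate proteins from one message.

Third, transfect fetal fibroblasts and sort the green ones about four days later. Expect only around two percent. Grow colonies from single cells.

Fourth, using primers outside the arms, confirm both junctions and a surviving wild-type allele. Take heterozygous colonies with uniform nuclear signal to nuclear transfer. Please don't rank them by brightness.

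Fifth, watch the founders and their offspring walk, well beyond five months, before you expand. If any animal falters, examine its brain, spinal cord and muscle. Breed to wild types and expect about half carriers. We don't know how homozygotes fare.

Sixth, check that GFP coincides with DAPI in frozen sections of every tissue you will transplant. Paraffin processing destroys the fluorescence, so there you need anti-GFP antibody.

How certain is the explanation? Dose hasn't been separated from integration method, matrix attachment regions or drug selection. Our brightness estimate applies to cultured non-neural cells, and nobody knows a safe threshold. That is why you check gait yourselves. And single-copy CAG at ROSA26? It is untested, and a good insertion site cannot make a protein harmless.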